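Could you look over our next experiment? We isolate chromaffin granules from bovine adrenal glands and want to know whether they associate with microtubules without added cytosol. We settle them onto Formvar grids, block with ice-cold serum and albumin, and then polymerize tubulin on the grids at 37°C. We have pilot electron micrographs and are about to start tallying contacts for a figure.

Contacts in such images come from granules binding microtubules and from microtubules sticking to nearby film. Cold blocking can leave that film adhesive at 37°C, so your pilot may exaggerate association.

Repeat it, following the cold blocks with 10% goat serum plus protease inhibitors (1:100) for 15 minutes at 37°C. Rinse, then add tubulin. Merely prewarming in buffer leaves sticky sites uncoated.

Evidence for this is mostly qualitative, so compare unblocked, cold-blocked, and cold-plus-warm-blocked grids without granules. Start tallying only when the first shows microtubules and the last is nearly bare.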